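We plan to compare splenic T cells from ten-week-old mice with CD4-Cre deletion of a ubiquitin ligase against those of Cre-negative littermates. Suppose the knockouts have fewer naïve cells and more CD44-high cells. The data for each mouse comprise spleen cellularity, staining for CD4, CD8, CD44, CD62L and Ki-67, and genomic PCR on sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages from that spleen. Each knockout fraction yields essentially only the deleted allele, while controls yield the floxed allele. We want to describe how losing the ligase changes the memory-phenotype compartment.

The CD44-high cells will be analyzed as mutant cells. When a CD4-Cre knockout loses naïve cells, its CD44-high compartment can fill with cells that escaped deletion, so surface markers alone would not justify that reading. Here, deletion is essentially complete in the very subsets, lineages, tissue and age under comparison, and the standard analysis applies.

1. We will gate live, single T cells, separate CD4 from CD8 cells, and divide each lineage into naïve, CD62L−CD44+ and CD62L+CD44+ subsets. The same gates will serve for both genotypes.

2. We will calculate absolute numbers by multiplying each spleen's viable cell count by the subset's fraction of live single cells. These numbers are the primary outcome, since losing naïve cells raises the CD44-high percentage even when no CD44-high cells are gained.

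3. We will compare genotypes using log-transformed counts, with the mouse as the experimental unit and litter as a blocking factor. For each of the six subsets, we will report the knockout-to-control ratio with its confidence interval and a Holm-adjusted P value.

4. We will compare the Ki-67-positive fraction within each subset as a secondary measure of recent cell cycle activity. Matching subsets in this way keeps the change in composition from being mistaken for a change in cycling.

5. We will interpret counts and frequencies together. If only the CD44-high frequency rises, we will attribute the shift to naïve cell loss. If absolute numbers also rise, we will discuss altered differentiation and homeostatic expansion as candidate explanations.

The main figure will show individual mice, with counts, frequencies and the existing PCR results side by side. We will use the counts as measured and report any increase as an accumulation of ligase-deficient memory-phenotype T cells.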